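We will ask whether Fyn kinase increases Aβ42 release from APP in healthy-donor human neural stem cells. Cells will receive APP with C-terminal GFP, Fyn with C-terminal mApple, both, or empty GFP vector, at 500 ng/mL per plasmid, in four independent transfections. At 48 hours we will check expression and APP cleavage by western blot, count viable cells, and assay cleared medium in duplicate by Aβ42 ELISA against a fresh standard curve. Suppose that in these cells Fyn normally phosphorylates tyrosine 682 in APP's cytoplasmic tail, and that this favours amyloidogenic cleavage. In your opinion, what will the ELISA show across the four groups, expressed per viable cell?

Let's follow the peptide from the membrane to the plate. APP supplies the substrate, Fyn phosphorylates its tail, and more of it takes the amyloidogenic route. We then ask whether anything we have added interrupts that chain.

We start with the tags, since GFP sits only about a dozen residues beyond tyrosine 682. Could it block Fyn or create an artificial interaction? That tail is flexible, and C-terminally tagged APP generally still traffics and is cleaved. Fyn's membrane anchor is at its free N-terminus. The mApple could loosen its C-terminal autoinhibition, but that would strengthen the activity we are testing. GFP and mApple have little tendency to bind each other, and the released Aβ42 carries no tag. The tags might change the size of the effect, but they are unlikely to create or erase it.

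Next we look at the DNA and transfection reagent. The double group gets 1,000 ng/mL, twice the others, which could kill more cells and inflate a per-cell figure. To fake a doubling, we would have to lose roughly half the cells after they had secreted their peptide, and our counts would show that. Competition between plasmids would more likely lower APP expression, which the blot would reveal. Topping up the single groups with empty vector is an easy precaution.

Finally, Aβ42 sticks to wells, tubes and tips. With identical medium and handling, we should lose a broadly similar fraction from each group. That may push the low groups towards the detection limit, but it should not reorder them.

So we expect the most Aβ42 per viable cell with APP plus Fyn, followed by APP alone. Fyn alone should be at or slightly above the GFP baseline, since it has only endogenous APP to act on. The informative comparison is APP plus Fyn against APP alone, where we should see an increase at comparable APP expression.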